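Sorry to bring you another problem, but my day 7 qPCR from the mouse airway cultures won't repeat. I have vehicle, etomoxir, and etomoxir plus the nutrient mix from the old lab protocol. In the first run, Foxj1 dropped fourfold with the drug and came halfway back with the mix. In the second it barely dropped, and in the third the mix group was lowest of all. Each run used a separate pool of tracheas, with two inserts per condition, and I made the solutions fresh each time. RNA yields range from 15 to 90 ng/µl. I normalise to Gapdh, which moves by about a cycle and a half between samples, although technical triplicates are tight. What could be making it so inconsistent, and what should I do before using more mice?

Most likely the cultures are differentiating at different rates. Foxj1 is often still climbing around day 7, so a small shift between preparations can look like a large treatment effect with two inserts. For now, neither the drop nor the rescue is established.

1. Starting cultures may differ. Your sixfold yield range suggests uneven cell numbers or extraction. Seed equally, airlift at a consistent confluence and resistance, and randomise inserts to treatments.
2. Normalisation may be adding noise. A 1.5 cycle shift is nearly threefold, which matters if RNA input was equal, and Gapdh can respond to metabolic treatments. Use the geometric mean of stable references, testing Tbp, Hprt and Rplp0. Tight triplicates only validate the PCR step.
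3. The treatments may vary or be toxic. Check the mix's ingredients, final pH and osmolality, and use single-use aliquots of stable components, since fresh preparation adds variation. Etomoxir becomes less selective at high doses, so aim for about 5 to 10 µM.

Start with the RNA you have. Check its quality, reverse transcribe equal amounts from all three runs together, and measure the references, Foxj1, a second ciliated marker such as Dnah5, and Krt5. Plot each insert separately, beside its yield.

If the runs now agree, the problem was measurement. If vehicle Foxj1 differs widely between runs, suspect differentiation, especially if run two's controls were low and left little to inhibit. If low yields cluster in treated wells, particularly run three's mix group, suspect toxicity.

Next, check the dose and mix for toxicity on spare cells or an airway line. Then use one pool for a pilot with four inserts per condition per harvest, adding a mix-only group and lysing directly on the membrane. If the mix supplies acetate or citrate at around 5 mM, it may itself suppress differentiation and hide a rescue. This may not hold in your cultures, so check the mix-only group and lower the dose if Foxj1 falls. Collect RNA at day 7 and count ciliated cells at day 14, which is your fallback endpoint if day 7 stays noisy. Size the final experiment from the variation between pools, since each pool is one biological replicate.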